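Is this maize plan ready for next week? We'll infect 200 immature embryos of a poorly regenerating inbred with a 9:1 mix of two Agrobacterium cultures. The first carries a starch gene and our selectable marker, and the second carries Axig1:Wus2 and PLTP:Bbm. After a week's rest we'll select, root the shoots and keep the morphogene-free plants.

One thing gives me pause: the stimulus is made in one cell and needed in another. A low level of expression can be enough at home while doing little for adjacent cells.

Your starch-only cells would be relying on their neighbours' weakly expressed Wus2. In sorghum, that arrangement can give no trait-bearing plants, probably because Axig1 yields too little protein. I can't say that your inbred would fail outright, but maize work also favours strong expression, so I suspect you'd recover few of the plants you want.

Before running it, obtain a vector with PLTP driving Wus2 as well as Bbm. A separately delivered Wus2 needs that kind of strong promoter to reach other cells. To check in your inbred, divide each ear's embryos between the two vectors, keep the ratio and selection identical, and count independent, morphogene-free starch events. PLTP:Wus2 should give more if the suspicion is right.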